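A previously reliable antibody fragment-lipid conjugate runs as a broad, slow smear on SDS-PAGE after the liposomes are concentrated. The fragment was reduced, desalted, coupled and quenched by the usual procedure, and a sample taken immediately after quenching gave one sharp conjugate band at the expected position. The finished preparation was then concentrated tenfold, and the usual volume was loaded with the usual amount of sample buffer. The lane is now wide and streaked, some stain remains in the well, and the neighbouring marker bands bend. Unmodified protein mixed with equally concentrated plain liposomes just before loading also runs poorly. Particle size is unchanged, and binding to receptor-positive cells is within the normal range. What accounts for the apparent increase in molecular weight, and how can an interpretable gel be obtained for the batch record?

The smear is almost certainly an artefact of lipid overload. Tenfold more lipid soaks up the SDS and forms mixed micelles that retard the protein and distort nearby lanes. The plain liposome control reproduces this, while the sharp initial band, unchanged size and normal binding support an intact conjugate.

- Try dilution first. Dilute an aliquot tenfold to restore the loading that worked, add sample buffer to 2% final SDS and heat at 70 °C for 10 minutes.
- If the band is faint, use silver or fluorescent stain. For a modestly higher load, raise the SDS to about 4%.
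- If you need much more protein, remove lipid by methanol and chloroform precipitation. Mix 100 µL of sample with 400 µL methanol, 100 µL chloroform and 300 µL water, then spin. Discard the upper phase, keeping the interface, add 400 µL methanol and pellet. Dry briefly and dissolve in sample buffer. Check recovery, since lipidated fragments can be lost.

For the record, run the diluted product beside the post-quench sample, if retained, and unmodified fragment at equal protein loads, leaving a lane of sample buffer beside the marker. A sharp band at the original position closes the matter, and only a slow band persisting at matched loading would justify investigating aggregation. Specify lipid per lane in the method to prevent a repeat.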